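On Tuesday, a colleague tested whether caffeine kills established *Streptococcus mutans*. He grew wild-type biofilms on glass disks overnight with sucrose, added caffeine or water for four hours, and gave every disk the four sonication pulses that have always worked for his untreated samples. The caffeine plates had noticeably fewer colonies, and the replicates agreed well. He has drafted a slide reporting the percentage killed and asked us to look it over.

Reporting that percentage now could count living, clumped cells as dead. Four hours of caffeine can make this biofilm more cohesive, seemingly because the induced lectin GbpC fastens cells to glucan already present. Pulses that separate controls then leave large aggregates, each producing only one colony. Agreement among replicates cannot exclude an error they all share.

He should repeat the experiment with sonication chosen on the most resistant biofilms. First, he should give chilled pilot disks from both arms 4, 8, 12 and 16 ten-second pulses, with ten-second rests. In three or more transmitted-light fields per sample, he should measure the share of cell area in objects exceeding two cells, bearing in mind that area underrates thick clumps. The shortest run that makes this share similarly low in both arms becomes the routine for all disks, provided control viability holds up.

Caffeine may still reduce viable numbers. The size of the counting error has not been established, so the slide should wait for the new plates.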